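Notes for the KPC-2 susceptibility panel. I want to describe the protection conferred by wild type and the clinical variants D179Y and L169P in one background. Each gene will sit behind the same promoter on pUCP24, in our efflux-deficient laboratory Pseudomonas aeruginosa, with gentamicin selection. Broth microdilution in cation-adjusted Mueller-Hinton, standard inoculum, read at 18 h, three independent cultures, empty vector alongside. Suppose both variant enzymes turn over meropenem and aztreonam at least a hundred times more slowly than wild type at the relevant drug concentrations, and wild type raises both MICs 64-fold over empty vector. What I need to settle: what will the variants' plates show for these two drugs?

Both variants should give meropenem and aztreonam MICs at or near the empty-vector values, probably within one or two doubling dilutions. Wild type will grow six dilutions beyond empty vector.

Protection depends on removing drug from the periplasm as fast as it enters. At similar enzyme levels, the increase in MIC should scale roughly with turnover. Wild type adds 63 times the baseline MIC, so a hundredth of that adds about 0.6 times baseline. That gives a rough MIC of 1.6 times empty vector, or less for a slower enzyme.

Could the variants still protect by holding drug as a long-lived acyl-enzyme? Trapping takes up only one drug molecule per enzyme, while the well holds a vast excess at a standard inoculum and keeps resupplying the periplasm. With the slow entry and low baseline MICs of this strain, it might add a dilution or so, but it should not approach the effect of continuous wild-type hydrolysis.

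I expect to record D179Y and L169P as having lost nearly all protection against both drugs.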